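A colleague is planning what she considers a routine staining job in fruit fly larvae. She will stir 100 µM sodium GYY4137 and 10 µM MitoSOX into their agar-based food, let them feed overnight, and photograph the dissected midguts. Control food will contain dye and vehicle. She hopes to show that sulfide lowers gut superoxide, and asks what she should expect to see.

She may see dimmer guts, but this design could not tell her why. On C. elegans growth plates, the same concentrations of sodium GYY4137 and MitoSOX can leave the dye quenched and the worms barely fluorescent. The quenching happens on the plate itself, by chemistry that is still unknown. Fly food is a different medium, so for her it is a risk to test, and the qualitative evidence from worms predicts no particular loss of signal.

The most useful thing she can do is examine the food without larvae.

1. Make four batches, containing vehicle, donor, dye with vehicle, and dye with donor.
2. Use the real mixing order, and leave the dishes overnight under the feeding conditions.
3. Photograph them at identical settings. Subtract the vehicle reading from dye with vehicle, and the donor reading from dye with donor.
4. If dye with vehicle is too weak to compare, oxidize both dye batches equally and read them again.
5. Count a lower corrected signal with donor as interference.

If the food passes, she can feed both substances together, backing up any near-background guts with another method.

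If it fails, her first option is to feed the donor without dye, wash the larvae, and stain them on donor-free food. She should also give some vehicle larvae a brief exposure to donor just before the wash. After identical staining, clearing and imaging, these should be as bright as the other vehicle larvae. Even a match leaves the approach unproven, since donor inside the tissue might interfere and a real response might wear off during staining.

My recommendation is to run the larva-free dishes first. If the donor dims them, she should abandon co-feeding and draw conclusions only from separate staining or an independent redox sensor that she has validated with this donor.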